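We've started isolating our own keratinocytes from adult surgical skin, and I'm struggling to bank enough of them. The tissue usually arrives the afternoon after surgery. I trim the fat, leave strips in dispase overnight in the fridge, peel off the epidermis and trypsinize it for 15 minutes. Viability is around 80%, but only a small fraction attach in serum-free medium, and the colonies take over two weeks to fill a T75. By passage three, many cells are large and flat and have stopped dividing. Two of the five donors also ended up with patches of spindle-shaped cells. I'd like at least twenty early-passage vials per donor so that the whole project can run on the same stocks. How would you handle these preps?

I'd start the cells on feeders with the ROCK inhibitor Y-27632. Low attachment is normal for adult epidermis, but your few founders are probably exhausting themselves filling a T75 in serum-free medium.

1. Ask for the skin to be kept at 4°C in medium with antibiotics, and process it on arrival. Thin the dermis and cut strips 2 to 3 mm wide, then use about 2.4 U/mL dispase for 14 to 16 hours.

2. Give the epidermis 10 to 15 minutes in 0.05% trypsin with EDTA at 37°C, pipette well to release basal cells, and strain. Neutralize with serum or soybean inhibitor, because serum-free medium won't stop trypsin.

3. Seed 20,000 to 40,000 viable cells per cm² on irradiated or mitomycin-treated 3T3-J2 cells, in Green's medium with 10 µM Y-27632. Leave them undisturbed for two days.

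4. Watch for spindle cells, which are probably fibroblasts carried over from the dermis. Peel with clean forceps into a separate dish, and remove any patches early with EDTA or brief trypsin while the keratinocytes remain attached. Thin, branching cells are more likely melanocytes, which also detach early.

5. Passage at about 70% confluence, removing the feeders first, and expand into five or six T175 flasks. That should comfortably provide twenty vials of a million cells at passage one. Freeze in 10% DMSO at 1°C per minute and store in liquid nitrogen.

If you need to avoid feeders, use collagen-coated flasks, add Y-27632 to your present medium and seed nearer 100,000 cells per cm². Start small preps in a T25, and consider splitting the next donor between both methods.

Test one vial per donor for recovery, mycoplasma and differentiation. Withdraw Y-27632 several days before experiments, ideally for a full passage, because it alters contractility and differentiation.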